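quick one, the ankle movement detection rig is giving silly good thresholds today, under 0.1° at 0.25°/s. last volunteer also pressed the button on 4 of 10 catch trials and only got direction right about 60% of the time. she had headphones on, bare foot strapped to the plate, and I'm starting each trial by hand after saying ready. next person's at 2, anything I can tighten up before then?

She was most likely guessing from your timing. With 40% false alarms and direction near the 50% chance level, that threshold isn't usable. At 0.25°/s, 0.1° takes only 0.4 seconds, so pressing shortly after "ready" would produce it.

Before 2, make a list of random delays of 2 to 8 seconds to follow "ready", with directions shuffled and about one trial in five a catch. Run catches identically, keeping your hand out of sight. Tell the next person, "Press only when you're sure which way it moved, then say the direction. Sometimes it won't move." Count only correct directions, and give a few practice trials with feedback. If they press on more than about one catch in ten, reinstruct and restart the block.

Then spend five minutes in the rig yourself, eyes closed, with someone else triggering it. A click or jolt at onset could also signal a start without giving away direction. If you hear it, play masking noise through the headphones. If you feel it, soften the starting ramp.

If early presses persist, use fixed displacements, ask "up or down?" after each, and find the size that gives 75% correct. That changes the measure, so keep those results separate. Flag the last volunteer's run and retest her if you can.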